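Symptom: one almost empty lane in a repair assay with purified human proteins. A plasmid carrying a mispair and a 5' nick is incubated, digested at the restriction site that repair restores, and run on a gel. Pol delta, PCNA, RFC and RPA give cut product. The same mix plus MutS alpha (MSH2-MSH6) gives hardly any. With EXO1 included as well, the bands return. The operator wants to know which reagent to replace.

Replace nothing yet. Pol delta alone can restore the site by strand displacement, leaving a flap that slows one fragment. In yeast, Msh2-Msh6 blocks this through its PCNA interaction, without needing to bind the mispair. At about 1.3 moles per mole of PCNA trimer, product nearly vanishes until Exo1 or Rad27 is supplied. That ratio is not established for human proteins, so calculate yours and repeat the empty lane with PCNA in excess. Returning product indicates suppression. Measure EXO1 activity against the nearly empty lane, and do not subtract the polymerase-only signal.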